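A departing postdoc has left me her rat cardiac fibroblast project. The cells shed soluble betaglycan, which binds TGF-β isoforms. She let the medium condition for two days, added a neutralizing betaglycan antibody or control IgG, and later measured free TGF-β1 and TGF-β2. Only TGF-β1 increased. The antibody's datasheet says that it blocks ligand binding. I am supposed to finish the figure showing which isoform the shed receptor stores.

The antibody went in after complexes had had two days to form. Blocking new binding, which is all the datasheet claims, does not guarantee breaking those up. Apart from turnover, each increase reflects the stored amount times the proportion released, so TGF-β2 could be plentiful on betaglycan and simply stay there. Release of TGF-β1 doesn't settle this, even if the sites overlap.

I don't know that this antibody is selective, and the evidence for such behavior is thin and comes from another receptor. I'll find out as follows.

1. I'll coat a plate with recombinant betaglycan, block it, and preload each isoform separately, trying 2 ng/ml for two hours at room temperature.
2. With ligand held at that concentration, I'll run three conditions for about six hours: ligand only, added isotype, and added antibody at doses bracketing hers.
3. After washing, I'll detect what remains with biotinylated antibodies to each isoform and streptavidin-HRP, making sure the control signal is clear and unsaturated.
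4. I'll subtract blanks and calculate the proportion released as 1 − (antibody signal / isotype signal).
5. I'll check both ELISAs. Her antibody should not shift the standards, and excess betaglycan should push the signal toward background. The free fraction should be near Kd / (Kd + R), with R the molar concentration of receptor sites. Passing tells me nothing about release, so I still need the plate.

If TGF-β1 is displaced, its rise supports storage, though I can't say how much. If TGF-β2 is displaced too, its flat level could mean a small store or fast removal by the cells. If TGF-β2 resists, I'll mark that panel inconclusive and either find an antibody proven to displace it, assay the complexes directly, or knock down betaglycan. Until then, the legend cannot say that only TGF-β1 is stored.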